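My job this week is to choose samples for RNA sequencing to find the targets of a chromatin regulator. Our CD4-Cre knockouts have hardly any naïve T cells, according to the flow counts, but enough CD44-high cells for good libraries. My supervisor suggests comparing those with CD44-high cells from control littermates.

Why are those cells still there? I suspect they escaped Cre and expanded as the mutants disappeared. If so, I would be sequencing essentially wild-type cells and mistaking effects of lymphopenia for targets.

Before making libraries, I will sort naïve and CD44-high fractions of both CD4 and CD8 cells and check floxed versus deleted alleles by PCR. Young donors with normal CD44-high percentages need checking too. If the gene is retained, I have learned that mutants persist or compete poorly, and nothing about their memory program. I will sequence only verified deleted subsets.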